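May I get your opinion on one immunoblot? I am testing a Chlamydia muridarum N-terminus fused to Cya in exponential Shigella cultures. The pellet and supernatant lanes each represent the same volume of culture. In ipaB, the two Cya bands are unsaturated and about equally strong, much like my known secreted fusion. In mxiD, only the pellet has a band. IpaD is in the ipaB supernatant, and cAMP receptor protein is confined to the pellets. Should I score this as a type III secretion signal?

Yes, score it as a signal. A supernatant band can deceive when that lane represents far more culture than the pellet lane, making a trace of an abundant fusion look substantial. Your lanes represent equal volumes, so the direct reading is right, and about half of the fusion is outside the cells. Your controls exclude lysis, and retention in mxiD shows that release depends on the type III apparatus. Enter the result as supported by liquid culture, and describe it as recognition by Shigella, leaving host delivery as a separate question.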